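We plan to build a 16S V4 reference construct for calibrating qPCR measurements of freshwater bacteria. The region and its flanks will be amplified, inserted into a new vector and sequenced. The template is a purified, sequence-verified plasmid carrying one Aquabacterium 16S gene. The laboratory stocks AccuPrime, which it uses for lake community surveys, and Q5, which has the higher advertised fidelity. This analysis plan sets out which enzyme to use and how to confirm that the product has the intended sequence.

Fidelity is a poor guide to enzyme choice when a reaction contains related templates, because unfinished products can prime on one another's templates and form chimeras. This reaction contains one cloned 16S sequence. An unfinished strand that anneals to another copy will be completed into the same sequence. Base misincorporation is the relevant error, since a wrong base in the cloned molecule will pass to every copy of the construct. We will therefore use Q5 on the strength of its fidelity.

1. We will design primers outside the qPCR primer sites, adding the ends needed for the destination vector, and obtain the annealing temperature from the manufacturer's calculator.
2. We will amplify 1 ng of plasmid in a 50 µL reaction containing 1× Q5 master mix and 0.5 µM of each primer, alongside a no-template control.
3. After 30 seconds at 98 °C, we will run 20 cycles of 10 seconds at 98 °C, 20 seconds at the annealing temperature and 20 seconds at 72 °C. A final extension will last 2 minutes at 72 °C.
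4. We will check on a gel that the reaction gives one band of the expected size and that the control is blank.
5. We will digest the parental plasmid with DpnI, purify the product, join it to the vector and transform a standard cloning strain.
6. We will prepare plasmid from four insert-positive colonies and Sanger sequence each insert in both directions.
7. We will align the traces to the known sequence and accept a clone only if the whole insert and both junctions match, with no mixed peaks. If none passes, we will screen further colonies.
8. We will store the accepted clone as a glycerol stock, then linearise and quantify its plasmid for the qPCR dilution series.

The report will give the enzyme, cycling conditions and alignment for the accepted clone.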